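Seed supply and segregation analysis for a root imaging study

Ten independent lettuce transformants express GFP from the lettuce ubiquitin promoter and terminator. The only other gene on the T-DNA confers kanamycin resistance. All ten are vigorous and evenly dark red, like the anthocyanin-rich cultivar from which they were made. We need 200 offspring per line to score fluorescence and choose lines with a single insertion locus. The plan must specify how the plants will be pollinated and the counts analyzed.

Segregation counts in lettuce come from natural selfing, which ordinarily yields a thousand or more seeds per plant. That supply can fall to about 0–50 when strong RUBY expression turns a plant uniformly red, apparently through male sterility. Our plants carry no RUBY. Their color is the cultivar's own anthocyanin, and the promoter alone is not known to reduce fertility. We will therefore self all ten lines as usual, sow 200 seeds from each, and test fluorescent and nonfluorescent counts against 3:1 with a chi-square test.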